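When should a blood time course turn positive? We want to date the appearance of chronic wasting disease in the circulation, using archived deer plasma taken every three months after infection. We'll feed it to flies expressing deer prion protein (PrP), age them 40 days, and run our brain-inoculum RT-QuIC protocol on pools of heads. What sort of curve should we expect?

You would be timing an event with a method developed for another tissue. An onset curve records when the method first responds, and after a change of tissue it may never respond at all.

Expect a flat line, falsely suggesting that infection never reaches the blood. Brain-fed flies develop seeding activity, but plasma-fed flies don't, even as they lose mobility and die early. Whether scarcity or altered propagation is responsible is unsettled.

Build the curve from that phenotype. For every date, expose PrP flies and non-PrP flies sharing their driver, with equally aged plasma from known infected and uninfected deer as controls. Measure climbing repeatedly in three vials of 15 females, and log deaths. Score a date presumptively positive if decline outpaces the uninfected control only in PrP flies. Limited evidence puts detection as early as three months, with weaker effects at first.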